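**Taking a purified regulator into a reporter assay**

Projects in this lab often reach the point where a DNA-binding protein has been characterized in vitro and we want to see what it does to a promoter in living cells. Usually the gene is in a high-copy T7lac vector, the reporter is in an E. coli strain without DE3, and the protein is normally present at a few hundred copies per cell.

Try the purification plasmid with low-micromolar IPTG before building anything new. Despite the missing T7 polymerase, it can deliver adjustable, above-native amounts of protein.

1. Transform a reporter strain deleted for your gene, so that all the protein comes from the plasmid. For β-galactosidase assays, native lacZ must be inactive because IPTG induces it.
2. Set up 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Jumping to a purification-strength dose would skip the range most likely to suit you.
3. Blot every construct at a fixed OD600, normalized to total protein, beside a native-level sample detected with the same antibody. This practice rests on little evidence, so borrowed doses are unreliable.
4. Give each construct whichever dose equalizes the bands. Otherwise, differences in amount will pass for differences in function.
5. Include empty vector at all assay doses, because IPTG may affect the readout and uninduced cells may already contain protein.
6. Subclone if the band is missing or flat across doses. For a real off state or levels no higher than native, choose a tightly controlled low-copy or chromosomal construct, since basal expression may already be too high.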